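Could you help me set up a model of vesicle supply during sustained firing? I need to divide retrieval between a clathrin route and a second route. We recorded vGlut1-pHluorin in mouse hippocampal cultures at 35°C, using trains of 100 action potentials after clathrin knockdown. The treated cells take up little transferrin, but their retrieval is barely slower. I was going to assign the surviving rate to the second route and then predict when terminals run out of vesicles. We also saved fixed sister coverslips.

Hold off on that assignment, since the surviving rate may be driven by surviving clathrin. Retrieval has a large reserve: it runs close to full speed on one quarter of the protein, although transferrin uptake is mostly gone, and then fails steeply by one eighth. Recording at 35°C does not remove that requirement. Your model could credit nearly all retrieval to a route you have not demonstrated.

Start by immunostaining the saved coverslips. After background subtraction, express somatic clathrin in knockdown cells relative to untransfected cells beside them.

Next, collect matched staining, transferrin and pHluorin measurements each day from roughly 30% remaining down to 10% or less. Scale every response to its own peak above baseline and extract the initial decline in percent per second.

Plot both functions against remaining clathrin, verify any block by re-expression, and give the model that retrieval curve. Even a small persistent rate may reflect leftover protein. Published results conflict, so confirm the steep region in your cultures, and leave ultrafast endocytosis unconstrained by these recordings.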